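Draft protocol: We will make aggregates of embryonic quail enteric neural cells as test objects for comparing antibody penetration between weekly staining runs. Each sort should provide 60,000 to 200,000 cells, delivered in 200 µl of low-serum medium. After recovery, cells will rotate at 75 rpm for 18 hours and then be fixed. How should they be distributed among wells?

Comments: A variable yield in a fixed volume means a variable concentration. Among clusters that resist merging, concentration can set final size, probably by deciding how many start and must share the material.

Used as delivered, these suspensions would span 0.3 to 1.0 million cells/ml. The richest sorts would give the smallest aggregates, whose easily reached centres could pass for better staining.

These aggregates curb their own growth, but size is stable only at about 0.17 to 0.5 million cells/ml. Denser suspensions give smaller and disproportionately more aggregates, so proceed as follows.

1. Count cells after recovery.
2. Adjust to 0.3 million cells/ml, where counting errors barely affect size.
3. Dispense equal volumes, putting surplus cells into extra wells.
4. Size at least 50 aggregates per batch before staining.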